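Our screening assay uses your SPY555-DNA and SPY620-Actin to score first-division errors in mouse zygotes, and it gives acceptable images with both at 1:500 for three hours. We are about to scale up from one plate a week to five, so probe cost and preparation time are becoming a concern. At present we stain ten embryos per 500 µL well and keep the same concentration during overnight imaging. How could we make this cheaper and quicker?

Cut the volume first. Ten zygotes do well in 50 µL, which uses a tenth of the probe at the same concentration, so five plates would take half of what one does now. Use small humidified wells, adding embryo-tested oil after staining. Oil can take up some dye, so compare brightness with your current format on the first plate.

Then I'd make these changes:

- If you leave the zona on, try removing it, which can make both probes label much more strongly. Use acid Tyrode's just until it dissolves, wash immediately, then stain for 1.5 hours with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Image with both at 1:1,500, resetting exposures to avoid saturation. The gain is uncertain and the embryos become sticky and fragile, so check that it repays the extra handling.
- Prepare one master mix of both probes in equilibrated medium for each day's plates, and dispense it with a multichannel pipette. Rinse the embryos through a spare drop of it, because carryover matters more in small volumes.
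- Stain in the imaging plate and start recording before the three hours are up if needed. Labeling continues on the microscope and only has to be adequate by mitosis.
- Even with the zona on, test 1:1,000 and 1:2,000 for each probe. With continuous overnight exposure, you can probably halve the concentration at least.

If lower concentrations are too dim early on, load at 1:500 in a small shared drop and image at 1:2,000. If small volumes prove unreliable, 100 µL still saves 80%.

Before switching, run the old and new conditions on split batches of embryos, comparing division timing and error rates, with unstained siblings (including zona-free ones) as a check on cleavage. Both probes can affect division at high doses, so your baseline error rate may fall.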